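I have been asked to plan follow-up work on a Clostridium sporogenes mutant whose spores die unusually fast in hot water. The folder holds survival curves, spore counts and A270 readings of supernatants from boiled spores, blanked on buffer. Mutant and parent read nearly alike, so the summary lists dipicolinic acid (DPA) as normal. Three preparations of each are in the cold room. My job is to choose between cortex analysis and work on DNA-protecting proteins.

Both choices assume DPA has been excluded, and these readings cannot do that. Nucleotides and proteins also absorb at 270 nm. Spores with almost no DPA can give a strong reading before they are even heated, and missing DPA would itself explain the heat sensitivity.

What I need most is an unboiled partner for every preparation, since background varies between batches. I will take two 1 ml aliquots of about 2 × 10^7 spores, boil one for an hour, keep the other at 37°C, and pellet both. I will record both A270 values and their difference.

Then I will confirm with terbium, adding 10 µl supernatant to 115 µl Tris-buffered saline, with and without 800 µM terbium chloride. After 15 minutes I will read emission at 545 nm, exciting at 270 nm, alongside standards in matching buffer. DPA per spore is (boiled − unboiled concentration) × extract volume / spore count.

If the assays disagree, I will believe terbium, provided spiked DPA is recovered. The content may yet prove normal, and only then will I pick between the two projects.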